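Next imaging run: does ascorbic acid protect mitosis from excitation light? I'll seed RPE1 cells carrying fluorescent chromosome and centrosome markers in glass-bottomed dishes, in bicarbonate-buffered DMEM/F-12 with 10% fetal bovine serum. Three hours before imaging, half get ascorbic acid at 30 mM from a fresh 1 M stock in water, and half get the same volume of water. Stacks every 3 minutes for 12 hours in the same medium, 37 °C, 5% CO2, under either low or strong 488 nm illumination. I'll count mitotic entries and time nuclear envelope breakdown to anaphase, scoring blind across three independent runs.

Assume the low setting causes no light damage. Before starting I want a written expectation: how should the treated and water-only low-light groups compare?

Your stock is the free acid, with a first pKa near 4.2, so it delivers about 30 mM of protons along with the ascorbate. DMEM/F-12 contains roughly 14 to 29 mM bicarbonate, depending on formulation, and serum adds little buffering. The acid will convert essentially all of that bicarbonate to CO2, which escapes, and 5% CO2 cannot restore it. I estimate a pH of roughly 4.5 to 6, starting three hours before imaging and persisting throughout.

Some ascorbate will also oxidise in the medium and generate hydrogen peroxide. Pyruvate will remove part of it, but at this dose it could remain harmful even after the pH is corrected.

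The low-light groups will therefore not match. Water controls should divide normally, taking roughly 20 minutes from envelope breakdown to anaphase. Treated dishes should show few or no mitotic entries, delayed or failed divisions among any that enter, and probably substantial death. Any phenol red will turn yellow. Use sodium ascorbate or a neutralised stock, confirm the pH after CO2 equilibration, and match the added osmolarity in the controls. Titrate from roughly 0.1 to 1 mM to find a dose that leaves low-light mitosis unchanged before testing protection.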